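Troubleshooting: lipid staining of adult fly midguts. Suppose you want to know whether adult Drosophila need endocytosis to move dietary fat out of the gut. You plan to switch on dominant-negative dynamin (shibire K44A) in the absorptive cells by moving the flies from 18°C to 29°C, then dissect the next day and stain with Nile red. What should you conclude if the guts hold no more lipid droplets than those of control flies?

Conclude nothing yet. In second instar larvae, this mutant fills most of the posterior midgut with droplets by 6 hours, and they are almost gone by 24. That timing isn't established for adults, but if they behave alike, a next-day dissection misses the effect.

Stain at 0, 6 and 24 hours, alongside flies that carry the driver without the mutant and receive the same warming. Dye the food to follow feeding. If only the mutant guts fill and then empty, collect near 6 hours. If they stay loaded above controls, later collection is fine. If controls change likewise, examine temperature, food and age. If nothing accumulates, try 3 and 12 hours and verify transgene expression.

A reader asks, "What makes the larval droplets disappear, and would that change what I do?"

The cause is unknown. Reduced lipid uptake, cell damage and loss of feeding are all guesses. Any of them would leave a late sample misleading about the early response, so stain early and late before choosing your collection time.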